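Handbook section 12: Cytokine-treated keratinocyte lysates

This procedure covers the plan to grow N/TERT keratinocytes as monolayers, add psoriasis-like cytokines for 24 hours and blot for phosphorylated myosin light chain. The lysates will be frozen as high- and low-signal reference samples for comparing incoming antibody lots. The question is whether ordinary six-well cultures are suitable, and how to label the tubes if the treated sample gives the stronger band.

Six-well cultures are suitable. Trouble arises when monolayers are used to predict epidermis, because these cytokines raise myosin light chain phosphorylation in monolayers but lower it in reconstructed tissue. These lysates are antibody reference samples, so all that matters is the phosphoprotein in the tube, whatever causes tissue to behave differently.

1. Grow matched wells in the usual medium, so that treatment is the only difference between the samples.
2. Give half of them IL-17A, IL-1α, oncostatin M, TNFα and IL-22 at 10 ng/mL each for 24 hours. This raises phosphorylation in monolayers and provides the stronger sample.
3. Lyse on ice with protease and phosphatase inhibitors, as for any phosphoprotein, to preserve the signal.
4. Load equal protein and normalise the phosphorylated band to total myosin light chain, so that loading does not affect the comparison.
5. Freeze single-use aliquots, so that every antibody lot meets the same material. Label the treated lysate "high" and the untreated lysate "low", and put both into routine use.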